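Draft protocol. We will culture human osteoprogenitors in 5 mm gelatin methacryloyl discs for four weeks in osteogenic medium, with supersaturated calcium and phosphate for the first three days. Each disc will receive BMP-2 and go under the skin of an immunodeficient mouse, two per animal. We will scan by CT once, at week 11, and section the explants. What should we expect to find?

Comments. A lone, late reading can miss something that appears early and is then cleared. That requires the product to be left without lasting support, as happens when these gels are implanted without an osteoinductive factor: their mineral shows in weeks 1–3 but can be resorbed after about week 5. Your discs receive BMP-2, so expect bone that is still present at week 11. The schedule can stand.

1. Add the BMP-2 at implantation, as planned.
2. Scan at week 11 with a fixed threshold and a hydroxyapatite phantom.
3. Multiply mineralized volume by mean density to obtain mineral content.
4. Confirm bone in the sections.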